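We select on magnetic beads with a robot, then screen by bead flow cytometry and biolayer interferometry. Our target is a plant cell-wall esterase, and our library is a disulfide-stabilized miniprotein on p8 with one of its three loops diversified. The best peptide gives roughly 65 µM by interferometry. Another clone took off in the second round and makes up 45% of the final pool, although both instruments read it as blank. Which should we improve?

Improve both. Your instruments have detection limits just as ELISA and SPR do, and successive rounds of multivalent capture can accumulate binders beneath them. Demanding a positive reading could cost you the parent with most to gain. Support for this comes from very little experience, so test the dominant clone for a growth artifact as you go.

Vary its phage input until bead recovery is measurable, then add your 65 µM peptide in excess. Reduced recovery suggests overlapping sites, whereas unchanged recovery is inconclusive.

Have the robot run two rounds on a pool of single-site NNK mutants covering every residue except the cysteines, using both esterase-coated and bare beads. Compare amino acid frequencies with the input. Discard the clone if both bead types give equivalent yields and preferences. Target-dependent preferences in the two constant loops hint at contacts you can strengthen.

Now give each constant loop its own fully randomized library, leaving the selected loop intact. Retain p8 so that avidity keeps weak binders in play. Afterward, try about ten improved clones on p3. If none is detectable, continue on p8 or change parents. Measure several final candidates as folded synthetic peptides, since similar phage signals can conceal very different affinities.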